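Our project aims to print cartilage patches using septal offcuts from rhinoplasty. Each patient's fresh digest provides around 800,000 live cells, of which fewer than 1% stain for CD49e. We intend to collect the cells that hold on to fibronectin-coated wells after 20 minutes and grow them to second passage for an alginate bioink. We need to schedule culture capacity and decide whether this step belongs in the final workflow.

Despite scarce CD49e, roughly half the cells may bind, because attachment is not progenitor-specific. Capacity will cover 440,000–560,000 cells per patient.

We will also grow the washed-off cells and untouched digest to second passage. All three will probably proliferate similarly and display stem cell markers, so the step stays only if it improves matrix in alginate over untouched digest, a benefit so far undemonstrated. Parallel assays of collagens I and II and bone, fat and cartilage formation will address disputed collagen levels and washed-off cells' potency. Because laboratories disagree, we will confirm attachment and performance in several patients.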